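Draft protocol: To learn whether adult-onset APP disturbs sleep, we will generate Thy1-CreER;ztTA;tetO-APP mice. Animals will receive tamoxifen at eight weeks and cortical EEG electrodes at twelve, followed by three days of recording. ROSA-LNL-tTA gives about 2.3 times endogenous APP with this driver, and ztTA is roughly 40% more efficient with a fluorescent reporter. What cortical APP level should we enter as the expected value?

Comments: The draft invites us to carry an efficiency ratio from one multistep system into another. That arithmetic assumes that every step still operates after the partners change. If any step stops, the output is zero, however favourable the ratio was.

Here the ratio belongs to a fluorescent reporter, while the output is APP. Scaling would predict about threefold expression, probably a large overestimate, and undisturbed sleep would then be credited to mice tolerating a protein that they never made.

Enter about 1, meaning no added APP, until you have measured otherwise. With neuronal CreER and tetO-APP, ztTA can yield no detectable cortical transgene despite its stronger promoter. This could not be deduced from its design. It remains unexplained, and a defect confined to one colony has not been excluded. Please revise as follows.

1. Use ROSA-LNL-tTA, for which two- to threefold expression is a reasonable expectation.
2. Before any surgery, breed about four mice per group: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen.
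3. Induce at eight weeks and collect cortex two weeks later.
4. Test for human APP with 6E10, alongside a known positive lysate.
5. Measure total APP with Y188, using standards from 0.5 to 4 times endogenous. Divide each APP/GAPDH ratio by the nontransgenic mean, and put the induced triples' average in the protocol.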